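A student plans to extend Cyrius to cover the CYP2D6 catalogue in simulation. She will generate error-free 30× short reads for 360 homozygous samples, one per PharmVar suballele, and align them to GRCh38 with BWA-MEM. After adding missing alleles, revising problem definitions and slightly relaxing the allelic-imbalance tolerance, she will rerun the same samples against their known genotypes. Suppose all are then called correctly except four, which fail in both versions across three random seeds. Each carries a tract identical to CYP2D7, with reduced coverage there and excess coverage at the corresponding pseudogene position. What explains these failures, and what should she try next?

I'll start with what could make error-free reads fail. Random coverage dips can upset a caller at 30×, but they wouldn't strike the same four alleles across three seeds. A faulty definition or tight imbalance threshold could fail reproducibly, but neither can move coverage between genes, because both act after alignment.

The paired deficit and excess point to the aligner. Where a sample's CYP2D6 carries CYP2D7 sequence, reads from that tract match the reference pseudogene better than the reference gene. BWA-MEM will place them there unless flanking sequence or a mate anchors them, and it may do so with good mapping quality. Cyrius then sees missing variant support or something resembling a hybrid gene. Since simulated reads have known origins, she can confirm this directly by tracing where they landed.

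My other concern is how far the 356 successes extend. The caller was revised on these same clean homozygotes, which barely test the cost of relaxing an allelic-imbalance tolerance. That doesn't alter the diagnosis of the four, but 98.9% describes catalogue coverage under ideal conditions rather than accuracy on real samples.

I'd attribute the failures to misalignment of reads from gene-conversion-like tracts to CYP2D7, and I wouldn't loosen the tolerance further. After tracing the reads, she should collect pairs from both loci and realign them to haplotypes that include the four alleles alongside CYP2D7, or add a targeted rule combining depth across both genes with pairs linking each tract to CYP2D6-specific flanks. Simply masking CYP2D7 would push true pseudogene reads onto CYP2D6. Where a tract is too long for the fragments to anchor, she should try longer inserts or long reads and flag the short-read call as ambiguous. I'd then test the fix on fresh heterozygous simulations with realistic errors, including true hybrids.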